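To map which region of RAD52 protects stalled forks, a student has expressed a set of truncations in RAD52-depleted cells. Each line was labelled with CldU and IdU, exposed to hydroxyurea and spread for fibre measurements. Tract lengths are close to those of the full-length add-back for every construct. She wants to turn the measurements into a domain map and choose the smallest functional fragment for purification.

A reversed fork's arm contains two labelled strands. Destroying one leaves the other stainable, so defective fragments could appear protective. Mapping therefore requires removing that survivor.

Permeabilise each stalled line, including empty-vector cells, and incubate with 20 U/mL S1 nuclease or S1 buffer alone for 30 minutes at 37°C before spreading. Count a fragment as functional only if its digested IdU tracts match the digested full-length add-back. Evidence for this behaviour is thin, so first check that empty-vector cells show S1-dependent shortening that 50 µM mirin prevents.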